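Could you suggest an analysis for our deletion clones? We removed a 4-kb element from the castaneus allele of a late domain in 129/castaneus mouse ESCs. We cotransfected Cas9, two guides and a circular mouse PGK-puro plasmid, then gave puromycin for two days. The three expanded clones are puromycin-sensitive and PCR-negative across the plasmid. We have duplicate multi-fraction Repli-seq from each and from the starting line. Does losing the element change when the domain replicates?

The ordinary allelic comparison will answer this. Mouse PGK can pull a late region earlier when it is integrated there, which is why short cassettes driven by human PGK are preferred for permanent markers. Your clones have lost the selection plasmid, so there is nothing to redesign.

Build a timing profile for each allele in 50-kb bins. Subtract 129 from castaneus, then subtract that same contrast in the starting line. Test both the bins and the domain average, and read a reproducible shift across clones as an effect of the deletion.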